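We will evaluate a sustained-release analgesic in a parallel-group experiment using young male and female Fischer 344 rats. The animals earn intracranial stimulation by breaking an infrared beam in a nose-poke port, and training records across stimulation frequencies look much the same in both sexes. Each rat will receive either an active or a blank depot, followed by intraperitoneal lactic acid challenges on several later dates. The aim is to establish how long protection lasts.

The main design decision is to set acid strength within each sex before assigning depots. Females of this strain can show as much suppression at 1.8% as males do at 5.4%. A common weak solution could exaggerate protection in males. A common strong one could almost silence females and leave them below baseline two weeks on, harming them and mimicking a depot that has worn off.

1. We will estimate maximal poke rate (Rmax) and the frequency yielding half of it (EF50) from sigmoid fits. Enrollment requires five sessions with both within 15% of their means.
2. A few rats per sex will receive increasing concentrations at 1 ml/kg, recovering between exposures. Females will not receive 5.4%.
3. Depression will be scored as Rmax(pre) − Rmax(post) and log EF50(post) − log EF50(pre). Both will be examined, as EF50 alone can miss the effect in females.
4. We will adopt the concentrations that reduce Rmax partially and about equally in the two sexes.
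5. Each further challenge will wait until the rat regains its original baseline. Same-day scores cannot reveal a lingering deficit, so we will also plot raw pre-injection values and report postponements.
6. Pilot rats will receive ketoprofen (3 mg/kg subcutaneously) or vehicle 30 minutes before acid, in counterbalanced order. Restoration chiefly of Rmax will confirm reversibility. Depots will then be randomized within sex, with testing order balanced.
7. Treatment, time and their interaction will be modeled separately for each sex, with rat as a random effect. Duration of protection will be stated alongside acid concentration, which is confounded with sex. Behavioral matching will not be taken to mean equal pain or inflammation.

The expected ratio has mixed support across laboratories, and little is known about the prolonged suppression. Our pilot will therefore check sensitivity and recovery at the chosen concentrations in this apparatus.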